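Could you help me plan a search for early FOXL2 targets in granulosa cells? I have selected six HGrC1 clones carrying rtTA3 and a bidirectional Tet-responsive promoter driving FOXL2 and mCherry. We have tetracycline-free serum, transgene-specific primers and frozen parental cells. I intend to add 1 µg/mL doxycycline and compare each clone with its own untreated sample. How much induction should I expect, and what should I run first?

Expect FOXL2 to be high before treatment and probably to gain little from doxycycline. HGrC1 expresses the Tet-Off activator tTA from its immortalization. Without the drug, tTA drives your promoter, and with it, rtTA3 takes over. The usual prediction of 10-100-fold could therefore be one to two orders of magnitude too high. Your serum leaves tTA fully active.

Continuous expression from this type of vector has been reported in HGrC1. The flat response and any growth effects are inferences, so measure them as follows.

1. Read the line's derivation. List each introduced regulator and the promoters controlling the immortalizing genes.

2. Thaw the parental cells and transfect a Tet-responsive reporter that lacks rtTA. Strong signal suppressed by doxycycline indicates resident tTA. Use parental cells for any tTA PCR too, since primers may also recognize the closely related rtTA3.

3. Sample your clones with and without doxycycline at 0, 24 and 48 hours. Calculate ΔCt = transgene Ct − reference Ct, then fold induction = 2^(untreated ΔCt − treated ΔCt). Inspect baseline ΔCt and mCherry before normalizing anything. A ratio near one with abundant transcript suggests the promoter was already on. With scarce transcript, suspect delivery or activation.

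4. Measure parental growth with and without your doxycycline dose. If tTA drives the immortalizing genes, the drug may change proliferation in a way you could mistake for a FOXL2 effect.

5. If tTA is active, change the design. Finding early targets requires a defined onset, so use a cumate switch, transient transfection or a tTA-free host. Your six clones can still reveal the effects of sustained FOXL2 when compared with identically selected mCherry-only clones.

Label a sample uninduced only after confirming that its transgene level is a small fraction of the induced level.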